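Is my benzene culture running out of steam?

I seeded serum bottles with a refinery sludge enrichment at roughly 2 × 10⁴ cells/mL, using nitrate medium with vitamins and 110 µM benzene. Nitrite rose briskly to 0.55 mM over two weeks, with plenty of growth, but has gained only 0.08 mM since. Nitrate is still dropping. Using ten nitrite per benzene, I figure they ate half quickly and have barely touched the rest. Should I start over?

Keep the bottles, because they may have only just started on benzene. With such a small inoculum, other community members can grow first and make substantial nitrite while benzene stays intact. Vitamins are the likely donors, though the evidence is circumstantial. Benzene degradation tends to arrive later, when nitrite accumulation slows.

Your calculation could therefore be wrong twice. The early rise probably represents little or no benzene, while the recent small gain could represent several times the 8 µM your factor implies.

Run gas chromatography on all the bottles, since replicates can differ by weeks, and compare them with uninoculated ones. For each bottle, graph nitrite against nitrate used. Look for a one-for-one stretch followed by a shallower slope, then keep measuring benzene to confirm that it is falling in bottles past that bend. There is no universal nitrite threshold.

Also set up benzene-free and vitamin-free cultures at the same dilution. If the early surge appears without benzene, other donors explain it. If omitting vitamins shrinks it, that supports their involvement.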